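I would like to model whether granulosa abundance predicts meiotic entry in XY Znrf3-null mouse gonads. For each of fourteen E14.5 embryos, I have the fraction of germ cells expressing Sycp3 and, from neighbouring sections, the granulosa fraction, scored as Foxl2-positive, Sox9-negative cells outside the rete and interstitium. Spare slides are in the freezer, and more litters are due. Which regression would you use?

Use beta-binomial regression on each embryo's germ cell counts, but repair the predictor first. It probably includes feminised supporting-like cells, which expand in this mutant, express Foxl2 and appear to reach beyond the rete. Stain spare slides for Foxl2, Sox9, Nr5a1 and Pax8. Threshold Pax8 against negative-control background, because the Foxl2-rich supporting-like cells are dimmest. Fit the model with and without Foxl2/Pax8 double-positive cells in the granulosa fraction. This staining is unvalidated and no known marker cleanly separates the types, so any granulosa-specific conclusion remains provisional until single-cell RNA sequencing confirms the proportions.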